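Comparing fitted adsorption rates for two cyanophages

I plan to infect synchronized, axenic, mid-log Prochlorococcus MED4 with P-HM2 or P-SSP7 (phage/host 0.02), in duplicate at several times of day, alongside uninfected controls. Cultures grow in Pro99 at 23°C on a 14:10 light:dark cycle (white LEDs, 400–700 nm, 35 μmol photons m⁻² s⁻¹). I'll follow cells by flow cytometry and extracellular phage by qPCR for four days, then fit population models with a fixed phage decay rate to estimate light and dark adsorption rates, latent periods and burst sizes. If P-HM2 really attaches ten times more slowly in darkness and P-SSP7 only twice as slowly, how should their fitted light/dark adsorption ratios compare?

Your qPCR counts extracellular genomes, whether infectious or not, so attachment lowers the signal and lysis raises it. If attachment were independent of light, early losses per host cell would look alike after light and dark inoculations, unless something else removed phage only during the day.

The lamps are one candidate, since your model fixes decay. However, sunlight inactivates phage mainly through ultraviolet, which your LEDs lack, and 35 μmol photons m⁻² s⁻¹ is roughly 2% of full sun in a medium with little photosensitizer. To distort a fivefold contrast between phages, light would have to destroy genomes at a rate rivalling adsorption, or disable a substantial share of particles within hours. Neither is likely here.

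Darkness can also slow phage production, which could resemble slower attachment in later rounds of infection. Your staggered inoculations help separate these, because the initial loss of free phage precedes any release, and you fit latent periods and burst sizes separately.

You should recover a clearly larger light/dark adsorption ratio for P-HM2, around ten, against around two for P-SSP7. The P-HM2 ratio will probably be less precise because its denominator reflects very little dark attachment, but the ordering should hold, and a fixed decay rate is reasonable.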